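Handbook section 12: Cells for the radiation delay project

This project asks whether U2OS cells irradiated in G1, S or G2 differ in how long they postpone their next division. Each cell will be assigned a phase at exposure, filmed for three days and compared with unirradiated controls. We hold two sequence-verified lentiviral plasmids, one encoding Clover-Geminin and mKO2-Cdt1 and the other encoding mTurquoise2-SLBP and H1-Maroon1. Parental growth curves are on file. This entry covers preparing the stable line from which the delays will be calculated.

1. **Remove H1-Maroon1 before making virus.** Stable lentiviral expression of this histone fusion can impair U2OS proliferation, so using it as a convenient sorting marker risks distorting the baseline for every delay. The other three reporters distinguish G1, S and G2. Confirm the EcoRI sites in the SLBP plasmid, digest, gel-purify the backbone, religate and sequence the junction.

2. **Add drug resistance, because the remaining colors all oscillate.** At the MluI sites, insert SV40-driven neomycin resistance into the SLBP vector and hygromycin resistance into its partner.

3. **Package separately and transduce with both.** To retain cells carrying both vectors, select for four to seven days, starting near 200 µg/mL G418 and 150 µg/mL hygromycin and adjusting from kill curves.

4. **Sort an asynchronous culture at least 48 hours after splitting.** Plot Geminin against SLBP, colored by Cdt1, and collect along the cycling trajectory. G1 has low Geminin, moderate SLBP and modest Cdt1. Geminin is intermediate in S and peaks in G2.

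5. **Reject Geminin-low cells brightest for both Cdt1 and SLBP.** They are often quiescent or senescent, and their failure to divide could be blamed on radiation. Locate the boundary in a parallel stained culture, looking for low Ki67, high p21 and enlarged nuclei.

6. **Freeze early.** Replace cultures within a month with thawed, re-sorted cells as a precaution against drift.

7. **Run a three-day unirradiated pilot.** Segment on the three merged channels, since no single color persists, and subtract background from a perinuclear ring. Inspect tracks at cytokinesis, where a missed nucleus can hide a division.

8. **Validate before irradiating.** Compare growth with parental cells and gates with DNA content. Evidence against the fusion is limited and specific to U2OS, so test any chromatin marker you later need against a line without it.

Calculate each delay as the median time to division after exposure minus that of phase-matched controls, treating undivided cells as censored.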